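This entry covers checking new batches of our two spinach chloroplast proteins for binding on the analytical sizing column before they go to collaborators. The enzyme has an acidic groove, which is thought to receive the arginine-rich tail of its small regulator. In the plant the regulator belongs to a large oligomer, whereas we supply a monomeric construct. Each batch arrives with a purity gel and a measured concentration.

1. Dialyze both proteins and equilibrate the column in 20 mM HEPES, 5 mM NaCl, pH 7.2. The familiar 50 mM can screen their attraction and make good batches fail.
2. Add twofold molar excess regulator to favor binding, chill five minutes, and check for precipitate.
3. Score co-elution by SDS-PAGE against separate runs, because free regulator may simply adsorb. Accept that loss.
4. Verify by native mass spectrometry in 5 mM ammonium acetate to exclude column artifacts.
5. Test small salt increases, because limits are poorly established and even 10 mM may break the complex.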